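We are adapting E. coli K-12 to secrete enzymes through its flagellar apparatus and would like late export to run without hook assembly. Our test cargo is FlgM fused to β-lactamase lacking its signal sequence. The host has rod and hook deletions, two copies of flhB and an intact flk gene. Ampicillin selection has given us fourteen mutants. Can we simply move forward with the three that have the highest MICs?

A high MIC cannot tell you which exporter carried the cargo. Your extra flhB masks common recessive mutants and so enriches secY (prl) alleles, which allow Sec to take cargo without a signal sequence. These can make up about half the survivors in Salmonella lacking Flk. That estimate is thinly supported and may not transfer to E. coli. Your share could be higher, because Flk blocks the switching caused by pore defects.

Before ranking, make a fliP deletion in all fourteen. Set aside any that stay resistant, checking secY and looking for an acquired flgA signal peptide.

If few remain, delete flk from the parent and reselect from ten or more cultures, plating about a billion cells each. Apply the same test.

Sequence fliQ, fliP and fliR in the true flagellar isolates. Partial pore defects let FliK activate late export without measuring anything, probably through slower transit. Confirm that deleting fliK stops export. Because throughput matters to you, also measure FlgE-Bla and FliK-Bla MICs, as these pores usually export early substrates less well.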